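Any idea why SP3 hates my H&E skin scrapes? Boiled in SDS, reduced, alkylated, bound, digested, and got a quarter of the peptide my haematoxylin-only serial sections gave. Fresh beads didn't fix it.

Your serial sections point to the eosin step, and fresh beads failing makes the beads an unlikely culprit. My first guess is reducing and alkylating with eosin still present, so do the SP3 protein clean-up first. Eosin may react with iodoacetamide and hinder digestion, though that mechanism is unproven. Next come poorer extraction from stained, collagen-rich skin, carried-over dye or acid upsetting binding, and eosin distorting your peptide assay, since it both absorbs and fluoresces.

For the next attempt, scrape into 4% SDS with 300 mM Tris pH 8, sonicate well and, if they are FFPE, heat at 95 °C for 60 to 90 minutes. Confirm the pH is near 8, bind in 70% acetonitrile or 80% ethanol with 10:1 beads to protein, and wash three times. Resuspend in 50 mM ammonium bicarbonate, and only then reduce, alkylate and digest. Process half the lysate in your old order to confirm this helps in skin. If missed cleavages were high, add a second dose of trypsin.

To check the assay, inject equal fractions of your existing digests. Similar total signal means it is misleading you, so load by tissue area. If a real gap persists, run both lysates and their SP3 supernatants on a gel, drying off the solvent first. A weak H&E lysate indicates extraction, while protein in the supernatant indicates binding.

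You can also wash the slides in 70% ethanol, then Tris at pH 8 to 8.5 until the pink fades, watching for lifting, and scrape them damp. If the yield stays low, collect from haematoxylin-only sections and keep one H&E as your guide.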